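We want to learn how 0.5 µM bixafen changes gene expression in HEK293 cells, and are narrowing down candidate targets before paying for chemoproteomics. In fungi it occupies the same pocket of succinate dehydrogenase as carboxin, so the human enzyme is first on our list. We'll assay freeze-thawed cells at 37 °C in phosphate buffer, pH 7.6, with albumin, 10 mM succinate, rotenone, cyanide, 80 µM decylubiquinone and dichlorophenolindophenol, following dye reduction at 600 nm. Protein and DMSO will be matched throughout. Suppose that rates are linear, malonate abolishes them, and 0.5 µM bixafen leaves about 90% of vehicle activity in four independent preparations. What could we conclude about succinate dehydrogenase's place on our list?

The result is roughly 10% inhibition at the concentration used on the cells. Linear rates and four preparations make noise or substrate exhaustion unlikely explanations, and matched protein and DMSO remove obvious handling differences. Rotenone and cyanide limit competing electron routes. Malonate shows that the signal depends on succinate dehydrogenase, although it acts at the succinate site and says nothing about sensitivity elsewhere in the enzyme.

The carboxin pocket is where ubiquinone binds. High succinate should therefore not mask bixafen, but 80 µM decylubiquinone could, because it competes for that pocket and is probably well above its Michaelis constant. For simple inhibition, 90% remaining activity implies half inhibition at about 4.5 µM under these conditions. If the quinone's constant were 4 µM, purely for illustration, competition would weaken apparent potency about twentyfold, and the underlying inhibition constant would be near 0.2 µM. The observation is thus compatible with either weak binding or quite strong binding that has been outcompeted.

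Intact cells contain their own ubiquinone, so they will have some competition too, but its effective concentration and redox state cannot be equated with this added analogue. Albumin may lower free bixafen, although serum in the culture medium would do likewise. Some dye could accept electrons upstream of the pocket, but with plentiful quinone I would expect that route to be minor. Competition remains the main obstacle to carrying this number over to cells.

I would keep succinate dehydrogenase at the top of the list for now, concluding only that bixafen inhibits it weakly at this quinone concentration. Before paying for chemoproteomics, I would repeat the assay with bixafen titrated across decylubiquinone concentrations extending down to a few micromolar, to estimate the inhibition constant. I would include atpenin A5 to confirm that the measured rate still passes through the quinone pocket. I am confident that the present result cannot exclude the enzyme, but whether it actually drives the expression changes is still open.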